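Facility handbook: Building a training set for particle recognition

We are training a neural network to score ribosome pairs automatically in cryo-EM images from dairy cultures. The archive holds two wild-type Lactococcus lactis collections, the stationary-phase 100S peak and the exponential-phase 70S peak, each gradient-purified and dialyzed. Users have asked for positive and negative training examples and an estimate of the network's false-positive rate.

1. Assign labels particle by particle. Calling the whole 70S collection negative could teach the network to reject real dimers and would score correct detections as errors. That fraction can be dimer-rich, probably because monomers bearing a dimer of long hibernation promoting factor (HPF) recruit vacant ribosomes after collection.
2. Annotate a subset of both collections manually. With D dimers and M monomers, record 2D/(2D+M) as the on-grid fraction of ribosomes in dimers. Too few preparations have been examined to predict this value.
3. Require a reproducible 30S–30S contact for positives, since crowding also brings ribosomes together.
4. Run a joint classification with origins recorded. If both collections mix across the dimer classes, use both for positives.
5. Measure false positives on ribosomes from a mutant missing HPF or its C-terminal dimerization domain, because these provide a dimer-free specimen.
6. Compare predictions with held-out annotations before release. Dimers have little mass at their center, so picks drift, and classification may leave monomers behind. Continue picking manually if that happens.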